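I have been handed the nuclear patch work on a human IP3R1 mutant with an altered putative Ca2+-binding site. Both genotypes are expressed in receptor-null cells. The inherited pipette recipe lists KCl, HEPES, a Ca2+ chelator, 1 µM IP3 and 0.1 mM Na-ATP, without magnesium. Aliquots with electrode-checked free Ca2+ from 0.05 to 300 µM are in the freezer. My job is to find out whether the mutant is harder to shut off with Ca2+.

Could anything in these solutions make the genotypes look falsely alike? That can happen when free ATP is saturating, as with 5 mM ATP and no magnesium. A mutant with weakened inhibition may then close just like wild type, and changing IP3 would not help me see it.

My recipe has 0.1 mM ATP, though. That is 100 µM, close to the type 1 receptor's EC50 of about 150 µM. ATP is not saturating here, so I will use the aliquots as they are.

I will record wild type first to find where its open probability declines, then put most of my replicates there, alternating genotypes. The series already reaches well above 10 µM Ca2+, where I expect that decline. I also need the routine patches without IP3, to check that the mutant stays closed.

Afterward I will fit activation and inhibition separately. If the mutant activates normally but stays more active on the falling limb, I will call its inhibition weakened. If the curves overlap, I will report no detectable change under these conditions.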